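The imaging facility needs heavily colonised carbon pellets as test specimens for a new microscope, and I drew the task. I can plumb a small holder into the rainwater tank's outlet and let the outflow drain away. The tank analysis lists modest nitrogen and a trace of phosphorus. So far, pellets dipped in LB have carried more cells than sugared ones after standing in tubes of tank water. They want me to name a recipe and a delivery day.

Standing tubes cannot settle this, because nothing replenishes their minerals. What counts is everything that flows past: concentration × flow × duration ÷ dry pellet weight. If eight days provides around 1.2 mg nitrogen and 0.26 mg phosphorus per gram, I will preload 24 mg sucrose per gram. Staying adsorbed, it can build several times the biofilm LB does, with a short-lived maximum near day eight, my delivery date. Rainwater may hold too little phosphorus, though, and this is known only from one groundwater. If my total falls well short, I will increase the flow or test both in running holders.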